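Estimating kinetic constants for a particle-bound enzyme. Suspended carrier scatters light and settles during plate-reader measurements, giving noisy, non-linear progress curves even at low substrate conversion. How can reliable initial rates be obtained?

Run the reaction in a well-mixed tube and read only particle-free samples. This stopped assay removes the scattering and also prevents settling, which starves the enzyme of substrate and can bend the curves.

Start with 1 to 2 mL of suspension in a thermomixer at about 1,000 rpm or on an end-over-end rotator, avoiding stir bars, which grind carriers. Add prewarmed substrate and take five or six samples over 5 to 10 minutes, staying below 10% conversion. Withdraw them with a wide-bore tip while mixing, so the solids concentration stays constant. Quench immediately (sodium carbonate suits nitrophenol assays with glycosidases), spin or filter, and read the clear liquid. Use about eight substrate concentrations from 0.2 to 5 times Km, in triplicate, and fit the slopes by nonlinear regression.

A few checks will show whether the rates are trustworthy:

- Halve and double the carrier amount. The rate should scale in proportion.
- Increase the mixing speed until the rate stops rising, which minimises external diffusion limitation.
- Compare smaller particles or a lower enzyme loading. Higher activity per milligram of enzyme suggests pore diffusion, in which case report the constants as apparent.
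- Prepare product standards with enzyme-free carrier, since product adsorption can cause false lags and low rates.
- Remove the particles partway through an unquenched run. Any continued reaction above the substrate blank indicates leached enzyme or fines.

For higher throughput, run the reactions in a shaken 96-well filter plate and collect each time point by vacuum. If you need continuous traces, use a stirred cuvette and subtract a nearby wavelength where the product does not absorb. The plate reader can also work for fine, slowly settling particles if you dilute them, shake between reads and use a fluorogenic substrate.

Dispensing the slurry is often the largest remaining error, so keep the stock mixing and check the dry mass in a few aliquots.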